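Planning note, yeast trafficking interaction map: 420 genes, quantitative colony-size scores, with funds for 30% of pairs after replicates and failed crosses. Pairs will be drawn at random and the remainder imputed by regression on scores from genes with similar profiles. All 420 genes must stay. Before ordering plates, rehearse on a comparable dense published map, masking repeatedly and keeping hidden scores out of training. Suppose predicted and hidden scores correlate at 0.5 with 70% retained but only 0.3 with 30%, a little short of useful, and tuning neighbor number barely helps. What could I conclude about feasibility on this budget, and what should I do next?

With 420 genes there are 87,990 pairs, and the budget covers about 26,400. The two rehearsals are meant to differ in how many scores are available for prediction, but they also differ in how well similar genes can be recognized. Two profiles can be compared only on partners measured for both. At 70% retention, two genes share about 205 partners, whereas at 30% they share about 38. Since most interactions are near zero, those 38 may include only a few informative scores.

The regression may therefore be choosing the wrong neighbors, which would explain why changing their number barely helps. Leakage is excluded by keeping hidden scores out of training, and repeated masking rules out one unlucky draw. Noise in the published scores limits both correlations, but it is the same map in both cases. What the 0.3 shows is that uniform random sampling with this predictor falls short. It does not show that every use of the budget would.

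The overlap can be raised without dropping genes or buying more crosses. Crossing every gene against a common panel of 68 takes about 26,200 pairs and gives any two genes nearly twice as many shared partners. If the panel spans the known trafficking complexes and pathways, those partners should also be more informative, though labs report mixed results on whether a panel improves imputation. The risk is that processes absent from the panel will be predicted badly. A panel of 50 would cost about 19,700 pairs and leave some 6,700 to scatter among the other genes.

Before ordering plates, rerun the rehearsal at the same 30% cost with these two panel designs, comparing them with random sampling on a common set of hidden pairs. Choose the panels from annotation alone, since picking them from the full published scores would flatter the result. If either reaches a useful correlation, order the better design. If neither does, treat a fully imputed map as unsupported at this budget and spend the crosses on the pairs you most need measured, keeping all 420 genes represented.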